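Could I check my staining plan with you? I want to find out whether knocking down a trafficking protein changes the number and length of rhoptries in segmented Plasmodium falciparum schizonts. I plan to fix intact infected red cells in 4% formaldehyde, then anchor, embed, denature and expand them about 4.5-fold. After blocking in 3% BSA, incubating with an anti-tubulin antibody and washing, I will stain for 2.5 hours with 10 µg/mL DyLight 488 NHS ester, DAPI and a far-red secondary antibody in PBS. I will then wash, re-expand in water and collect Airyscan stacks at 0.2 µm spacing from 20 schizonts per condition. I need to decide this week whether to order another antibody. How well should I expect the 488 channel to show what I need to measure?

Should a general protein stain show rhoptries at all? I expect so. NHS ester labels amines, and rhoptries are so densely packed with protein that they stand out in expanded segmented schizonts as paired, club-shaped apical bodies.

Could hemoglobin hide them? By segmentation the parasite has consumed much of it, and the remainder lies mostly outside the merozoites, so I would not expect it to obscure their apices.

Will the BSA consume the dye? It could if it were in the staining solution, but you wash after the primary antibody and stain in PBS. Residual BSA may add haze, and the dye may label some antibody, but neither should rival a rhoptry.

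Is the resolution sufficient? Your step corresponds to 200 nm divided by 4.5, or about 44 nm in the original cell, which samples an organelle several hundred nanometers long well. Axial blur will make thin necks and touching pairs harder, but tracing in three dimensions should handle most.

What might the knockdown itself do to the stain? This is my real reservation. The contrast comes from cargo, and a trafficking defect could leave a rhoptry present but poorly filled. You might then score a pale organelle as missing, or a faint neck as short. Would an antibody settle that? One against luminal cargo could fail for the same reason, so it is not automatic insurance.

So what would I do? I would keep the plan and not order another antibody now. I am confident that the 488 channel will support counts and lengths in controls, and moderately confident for the knockdown. My one precaution is to image a few equally segmented schizonts from both conditions this week, comparing rhoptry brightness with the adjacent cytoplasm. If knockdown rhoptries are faint or ambiguous, that is the reason to order a marker for the rhoptry membrane's cytoplasmic face.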